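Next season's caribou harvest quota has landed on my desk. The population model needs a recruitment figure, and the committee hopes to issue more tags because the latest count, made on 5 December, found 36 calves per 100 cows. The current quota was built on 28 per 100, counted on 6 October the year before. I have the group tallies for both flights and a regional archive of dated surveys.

Extra tags need extra calves, and these flights fall 60 calendar days apart. Counted ratios can increase during autumn while calves are dying, perhaps because cows with young stay out of conspicuous groups longer. I therefore can't treat December's figure as cautious.

From the archive I'll estimate the daily slope, allowing for year and herd and separating growth from decline. My model input becomes 36 − 60 × slope. I'll run the quota across the slope's confidence interval, adding sampling error, and support more tags only if the case holds throughout.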